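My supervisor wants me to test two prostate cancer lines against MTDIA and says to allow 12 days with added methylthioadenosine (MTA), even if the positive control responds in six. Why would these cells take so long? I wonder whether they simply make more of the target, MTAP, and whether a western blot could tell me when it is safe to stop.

The delay is real, but its cause is unsettled. With MTA, prostate lines look resistant at four to six days and respond to nanomolar MTDIA by day 12. Their MTAP protein does rise early, so compensation is possible, as are slower division and larger polyamine reserves. A blot therefore cannot set my endpoint, and the control only tells me the drug works. The longer exposure succeeds under any of these explanations. I will treat for 12 days with 20 µM MTA and judge each line against its MTA-only wells.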